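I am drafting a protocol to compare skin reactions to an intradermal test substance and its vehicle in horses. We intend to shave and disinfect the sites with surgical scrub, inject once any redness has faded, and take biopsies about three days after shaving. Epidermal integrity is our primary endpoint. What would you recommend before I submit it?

Move the shave to immediately before biopsy, and just clip gently for the injections. Shaved, scrubbed equine skin can carry microscopic ulcers and inflammation for days after preparation, even without redness. Your vehicle sites could thus be damaged enough to obscure your primary endpoint.

Check the revised preparation with a few preliminary biopsies, because its benefit is reasoned but untested. Treat all sites alike, and collect both untouched skin and prepared skin without an injection. Count only ulceration above that background as a treatment effect. Matching an ulcerated control does not demonstrate safety.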